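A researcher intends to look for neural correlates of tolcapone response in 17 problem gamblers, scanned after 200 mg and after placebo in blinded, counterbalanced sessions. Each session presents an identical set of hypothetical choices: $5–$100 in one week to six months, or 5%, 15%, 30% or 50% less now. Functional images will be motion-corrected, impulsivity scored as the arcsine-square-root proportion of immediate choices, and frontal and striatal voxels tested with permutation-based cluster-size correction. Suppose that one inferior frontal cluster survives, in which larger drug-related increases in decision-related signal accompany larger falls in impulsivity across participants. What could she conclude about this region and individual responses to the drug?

A choice proportion takes no explicit account of amounts or delays, so it is worth asking whether a hyperbolic discounting rate would tell a different story. That would be a concern if the offers differed between people or sessions. Here they are identical, and a steeper discounter will accept more of the same immediate offers, making the proportion a closely related index of discounting rate. Rescaling could move the correlation somewhat, but should largely preserve who became more patient and who did not.

Blinding and counterbalancing support linking the session differences to tolcapone, and the permutation correction controls false positives across the voxels searched. With 17 participants, though, the correlation within a cluster selected for significance will probably overstate the true strength, and covariation cannot establish that the region drives the behaviour.

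She can conclude that people whose inferior frontal decision signal rose more on tolcapone tended to show larger reductions in impulsive choice. The region is a neural correlate of individual drug response and a candidate for mediating it.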